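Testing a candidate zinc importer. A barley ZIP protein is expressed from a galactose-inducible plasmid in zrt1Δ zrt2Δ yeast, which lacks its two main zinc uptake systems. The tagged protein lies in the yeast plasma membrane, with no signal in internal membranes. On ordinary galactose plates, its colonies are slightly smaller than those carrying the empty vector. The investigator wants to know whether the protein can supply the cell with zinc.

When an ER or Golgi ZIP slows this strain, zinc released into the cytosol may be responsible, and rescue by the cell-permeable chelator TPEN is the most informative test. This protein sits at the cell surface, where it cannot release organellar zinc, so ordinary complementation applies. Spot matched serial dilutions of the transporter and vector strains on galactose medium containing enough EDTA to restrict the vector strain, alongside a zinc-supplemented plate to confirm viability. Better growth than the vector under zinc limitation supports zinc uptake.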